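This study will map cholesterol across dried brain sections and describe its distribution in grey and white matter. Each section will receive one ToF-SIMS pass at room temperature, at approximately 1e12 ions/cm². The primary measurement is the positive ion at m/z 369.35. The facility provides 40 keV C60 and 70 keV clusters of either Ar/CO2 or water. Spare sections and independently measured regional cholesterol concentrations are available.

A map made hastily with Ar/CO2, on the grounds that it fragments cholesterol less, could wrongly show grey matter as almost free of cholesterol. Signal also depends on ejection and ionisation, and under these conditions 40 keV C60 yields more m/z 369 despite its harsher impact. C60 can also nearly miss grey matter, however, and the reason laboratories differ is unknown. We will therefore proceed as follows.

1. Water clusters will be the default, because they enhance ionisation and reveal cholesterol in both tissue types.

2. Cluster size will equal beam energy divided by the product of target energy per mass and mean constituent mass. Water will be set to 0.20 eV/u, or about 20,000 molecules. Ar/CO2 will be set to 0.35 eV/u, or about 5,000 constituents.

3. Because the expected ranking has limited replication, all three beams will be checked on spare sections at matched dose. Each will sample about five fresh areas in cortex and five in corpus callosum. We will calculate yield as counts / (dose × area) and report regional means and spread. Pure films will not substitute for tissue, since water's lead over C60 on films may not hold in brain.

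4. An acceptable beam must show cholesterol throughout the section. Nearly blank grey matter under C60 or Ar/CO2 will be treated as suspected low sensitivity or matrix suppression and examined again with water.

5. The corpus callosum-to-cortex signal ratio will be compared with the independent concentration ratio before any contrast is interpreted. C60 will replace water only if it gives higher yields in both regions and matches that ratio at least as well. Otherwise we will retain water, which appears less prone to matrix effects.

6. Any negative-mode measurement at m/z 385.35 will use water, since both alternatives are weak in grey matter in that polarity.

The resulting choice will not be extended to high doses, depth profiles or frozen-hydrated sections without a separate check.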